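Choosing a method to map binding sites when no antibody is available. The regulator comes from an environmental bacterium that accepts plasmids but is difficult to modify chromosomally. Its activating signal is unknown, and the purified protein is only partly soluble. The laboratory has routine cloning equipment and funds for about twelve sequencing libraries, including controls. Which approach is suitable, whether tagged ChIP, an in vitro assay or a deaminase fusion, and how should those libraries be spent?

I would use a plasmid-borne deaminase fusion. It needs no antibody or purified protein, and edits are inherited, so occasional binding may register. The catch is that uracil repair erases cytosine edits. Since deleting ung is difficult, co-express the inhibitor Ugi and confirm that it works in your host.

Build both terminal fusions under a weak inducible promoter. Before buying libraries, check editing by amplicon Sanger sequencing at a likely target, such as the regulator's own promoter. Sample at about 12, 24 and 48 hours and use the best time, since editing can peak and then fall despite continued induction, probably because edited cells are outgrown. Then sequence genomes at about 100-fold coverage:

1. Use three libraries for independent fusion cultures in standard medium.
2. Use three for a similarly expressed DNA-binding mutant fusion, also with Ugi, to measure background.
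3. Use three for the fusion in your best guess at an activating condition, judged from neighbouring genes.
4. Use two for the mutant control in that condition.
5. Use one for the parent, to exclude existing variants.

If Ugi fails or the deaminase is toxic, switch to plasmid-expressed FLAG ChIP, with three tagged samples, three untagged controls and their inputs. Either method can fail if binding strictly requires the signal. In that case, try DAP-seq with an MBP fusion or the isolated DNA-binding domain, which may be more soluble and bind without activation.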